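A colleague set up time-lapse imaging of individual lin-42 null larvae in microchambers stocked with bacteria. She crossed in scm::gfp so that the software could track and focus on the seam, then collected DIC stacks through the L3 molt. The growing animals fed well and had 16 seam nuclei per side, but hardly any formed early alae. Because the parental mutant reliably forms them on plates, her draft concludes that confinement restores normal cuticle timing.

Score mutants with and without scm::gfp, both on plates and in chambers, before crediting confinement. This integrated multicopy reporter can by itself almost erase precocious alae in lin-42 nulls while leaving seam counts normal, so the parent's penetrance is the wrong baseline. If marked animals also lack alae on plates, the result needs no chamber effect to explain it. For tracking, try elt-5::his-24::mCherry, which appears to spare alae, whereas mlt-10::gfp also suppresses them. Evidence comes from one null allele, so check any replacement against unmarked mutants.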